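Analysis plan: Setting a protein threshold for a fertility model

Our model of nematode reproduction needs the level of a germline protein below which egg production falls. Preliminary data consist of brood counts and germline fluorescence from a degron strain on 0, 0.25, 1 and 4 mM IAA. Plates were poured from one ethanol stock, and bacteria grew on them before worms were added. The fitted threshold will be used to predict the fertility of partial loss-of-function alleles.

Fitting will wait until protein loss is separated from plate effects. Ethanol rises with dose in this series, and food may fall at the top dose. Either could change brood size and distort every downstream prediction.

We will first compare lawns grown from equal inocula on all media. Ethanol-dissolved NAA will not serve as a replacement, since at 4 mM it also appears to support less growth than its water-dissolved salt, K-NAA. That expectation rests on little evidence and may not apply at lower doses. Any inequality will prompt fixed rations of concentrated bacteria.

We will then repeat the series with both IAA and K-NAA in tagged and untagged animals. K-NAA will be compared with plain plates. Each IAA dose will have its own control, with ethanol percentage equal to stock ethanol percentage × plate auxin concentration ÷ stock auxin concentration.

Brood size and background-subtracted germline fluorescence will be divided by their matched control means and fitted separately for each auxin. Conditions that impair untagged animals will be excluded. Because neither auxin is consistently superior, conflicting thresholds will both enter the model as alternatives.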